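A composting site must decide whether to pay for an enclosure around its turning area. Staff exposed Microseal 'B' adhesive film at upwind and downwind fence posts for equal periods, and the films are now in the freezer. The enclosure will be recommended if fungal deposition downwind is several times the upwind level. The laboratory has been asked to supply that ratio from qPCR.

Each reading arises from spores landing on glue, giving up their DNA and contributing a fraction of it to a reaction. With deposited copies per area D, film area A, recovery r, template volume v and elution volume V, a well receives N = D × A × r × v/V copies.

The standard curve gives N = 10^((Cq − b)/m), where m is its slope and b its intercept. For identically processed pieces, the measured ratio is therefore (D × r) downwind divided by (D × r) upwind.

Recovery cancels only when it is similar and well above zero. Extracting the dried residue of an acetone or ethanol soak can erase both signals, making the enclosure seem unnecessary.

To preserve r, beat the film itself, which this adhesive tolerates. Place loosely folded 3 × 1 cm pieces in separate PowerSoil Pro tubes containing 800 µL of lysis buffer. Run three 45-second cycles at 4.5 m/s with 15-second rests, ice, repeat and ice again. Purify into about 36 µL.

Recovery should resemble that of free spores, but confirm this by spiking, since compost fungi may differ. Average several pieces per post before dividing.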